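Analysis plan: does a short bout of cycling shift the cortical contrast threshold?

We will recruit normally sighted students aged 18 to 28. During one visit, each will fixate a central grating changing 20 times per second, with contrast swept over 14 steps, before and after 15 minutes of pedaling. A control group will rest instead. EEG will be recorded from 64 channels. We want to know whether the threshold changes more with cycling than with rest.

Reference. Once bad channels are repaired, every channel will have (O1 + O2 + Oz + POz + Iz)/5 subtracted from it. This choice matters because a change score carries the error of two thresholds. The customary whole-head average yields lower z-scores and poorer within-session repeatability for this stimulus, which would make a small exercise effect harder to see. Oz stays in the reference although the response peaks there, since its inclusion only rescales that channel.

Response strength. One-second epochs will be averaged within each step before Fourier transformation. The 20 Hz amplitude will be converted to z using the mean and standard deviation of the bins at 13–18 and 22–27 Hz.

Thresholds. For each participant and condition, we will use the single electrode with the highest mean z across the seven highest contrasts. Reading toward lower contrast, the threshold will be the last nonsignificant step for which at least three of the previous four exceed 2.33.

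Primary comparison. We will compare the groups on the before-to-after change in these occipitally referenced thresholds.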